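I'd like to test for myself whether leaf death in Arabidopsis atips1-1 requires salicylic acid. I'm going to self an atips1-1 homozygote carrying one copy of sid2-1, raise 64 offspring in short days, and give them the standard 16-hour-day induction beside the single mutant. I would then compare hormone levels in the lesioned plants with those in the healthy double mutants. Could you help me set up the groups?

Build your groups from PCR genotypes. Although sid2-1 is normally recessive, a single copy prevents visible lesions in atips1-1. Expect about 16 lesioned plants and 48 clean ones, the reverse of the recessive prediction. Two thirds of the clean plants will be heterozygotes, so a group chosen for healthy leaves would mostly not be double mutants.

Tag each plant, score its lesions and genotype it at SID2. Keep the roughly 32 heterozygotes as a separate group, and make your main comparison between confirmed sid2-1 homozygotes and siblings with two normal copies.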